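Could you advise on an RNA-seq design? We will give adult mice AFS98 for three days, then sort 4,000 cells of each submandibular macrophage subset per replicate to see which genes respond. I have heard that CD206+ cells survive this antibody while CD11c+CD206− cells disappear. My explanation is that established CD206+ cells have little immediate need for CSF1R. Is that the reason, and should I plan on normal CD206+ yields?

Your explanation is possible, but it has not been demonstrated. Incomplete receptor blockade could also leave those cells in place. Nor are they independent of CSF1R, since both subsets are reduced in mice lacking a Csf1r enhancer for life.

Do not plan on normal yields. CD11c+CD206− cells will drop markedly, but labs disagree about CD206+ cells, which can also be heavily depleted.

Pencil in 5–20% survival for each, purely as a placeholder. Then test your dose, route and schedule in three or four mice against an equal isotype group of the same age and sex. Get bead-based absolute counts from one gland, and check the other in sections stained for IBA1 and the CD206 surrogate CD163. Describe depletion as selective only if both show CD206− loss with CD206/CD163+ numbers maintained. Even then, the survivors may behave differently.

With a 1.5-fold margin, you need 6,000 cells per subset. Divide that by each subset's sortable yield per treated pilot mouse, round up, and pool the larger number of mice for each replicate.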